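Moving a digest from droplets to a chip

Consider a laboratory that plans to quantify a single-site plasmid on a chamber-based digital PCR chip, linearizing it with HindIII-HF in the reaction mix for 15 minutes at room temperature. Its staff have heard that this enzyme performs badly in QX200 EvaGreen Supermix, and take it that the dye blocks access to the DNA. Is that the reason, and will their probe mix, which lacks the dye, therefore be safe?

The effect is much firmer than that explanation. At roughly 5 U per reaction, HindIII-HF and BamHI-HF leave plasmid supercoiled and genomic DNA mainly intact after 15 minutes in the EvaGreen supermix at room temperature. The reaction conditions are responsible, since HindIII-HF digests the same DNA in its own buffer. Blaming the dye in particular is a guess. Both enzymes cut in that supermix at 37 °C, and ScaI-HF cuts in it without warming, although it leaves some circles. Salts or other additives could just as well be involved, so a mix without the dye cannot be presumed safe, even for a vendor-approved enzyme.

The chip mix needs its own test. Incubate about 140 ng of plasmid in 22 µL at 1× strength, with the intended enzyme dose, time and temperature. Electrophorese it with uncut plasmid and a conventional buffer digest, and look for a shift to the linear position.

This laboratory should retain HindIII-HF if the band shifts. If it does not, the staff should repeat the test with 5.5 U of ScaI-HF, given a suitable site outside the amplicon.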